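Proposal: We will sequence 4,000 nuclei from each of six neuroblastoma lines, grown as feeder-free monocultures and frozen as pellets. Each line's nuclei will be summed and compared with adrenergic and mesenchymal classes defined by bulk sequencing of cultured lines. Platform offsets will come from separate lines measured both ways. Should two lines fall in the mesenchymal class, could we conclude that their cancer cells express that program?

Review: Readers will ask about comparing nuclear with whole-cell RNA, but your independently measured offsets address that.

I paused longer over summing a recovered population to imitate a bulk sample. If it contains several cell types in altered proportions, the sum may be classified by its mixture. In tumor tissue, this is probably how normal nuclei can draw a profile toward the wrong subtype, and fibroblasts would be an obvious source of mesenchymal signal. With tissue, I would request profiles from neoplastic nuclei only, checked against matched bulk because laboratories report mixed results.

That problem requires normal cells, however, and your monocultures contain none. Any mesenchymal expression comes from the cancer cells, so the conclusion would hold for each line's average profile. Sum all the nuclei as proposed.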